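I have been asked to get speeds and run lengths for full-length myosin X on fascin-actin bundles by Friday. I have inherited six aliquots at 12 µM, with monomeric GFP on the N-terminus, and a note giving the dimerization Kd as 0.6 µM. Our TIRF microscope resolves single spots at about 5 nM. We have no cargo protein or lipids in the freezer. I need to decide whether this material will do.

My usual move would be to calculate the dimer fraction at 5 nM, get under 2%, and order a zippered construct. But that assumes equilibrium, which a sample diluted seconds ago may not have reached. My aliquots are about 85% dimer, and after dilution the fraction follows f(t) ≈ 0.02 + 0.83 exp(−k_off·t).

I don't know k_off. The Kd doesn't fix it, and guessing an on-rate could put me out by orders of magnitude. Autoinhibition won't stop me trying either, because I only need an active minority.

So the order of work matters most. I'll leave the protein at 12 µM until the bundles are attached and in focus, then dilute to 5 nM in buffer with 1 mM ATP and load at once. I'll record at 5–10 frames per second, making a new dilution for every chamber.

Slow dissociation is likely but unproven, so I'll count runs per micrometre per minute in unbleached fields as time passes, and also load a dilution that has stood. Fewer runs there would support carryover.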